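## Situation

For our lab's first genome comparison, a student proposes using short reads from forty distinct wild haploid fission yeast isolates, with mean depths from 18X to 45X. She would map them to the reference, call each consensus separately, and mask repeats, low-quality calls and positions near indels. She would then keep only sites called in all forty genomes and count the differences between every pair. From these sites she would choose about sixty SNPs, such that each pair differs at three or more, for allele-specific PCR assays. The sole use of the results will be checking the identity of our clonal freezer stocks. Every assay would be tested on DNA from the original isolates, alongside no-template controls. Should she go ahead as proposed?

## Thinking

The panel only has to tell forty known clonal stocks apart, so each possible weakness matters only if it could cause a wrong identification.

Uneven depth is the first candidate, because poorly covered genomes can look artificially similar to the reference when missing calls are filled in. Here low-quality positions are masked and only sites called in all forty are compared. For a haploid, 18X is also ample for most base calls, with no heterozygotes to miss. That concern falls away.

Requiring a call in every genome could discard too much sequence, since the losses accumulate across isolates. However, the fission yeast genome is known to be about twelve megabases and mostly unique, and unrelated isolates typically differ at thousands of sites. Even losing half would leave far more candidates than needed. Excluding divergent regions would bias estimates of diversity, but none are being made.

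Near-identical isolates are a more credible difficulty, as wild collections of this yeast are known to include closely related clones. These isolates are described as distinct, though, and the pairwise counts come before marker selection. Any pair lacking three usable differences would be exposed by the proposed analysis before primers were ordered. Capacity is otherwise generous, since six ideally balanced markers could encode forty identities, and sixty leave considerable room for redundancy and close relatives.

Selecting sites that separate close pairs could enrich for rare calling errors, and allele-specific primers sometimes amplify the wrong allele. Both would appear as disagreement with the predicted genotypes when every assay is tested on the original DNA, while the no-template controls cover reagent contamination. Later mutation at one of sixty particular bases is very unlikely, and a separation of three markers means that one faulty result cannot turn one isolate's profile into another's.

None of these objections survives the design and its narrow purpose, and confidence that it will deliver a working identity panel is high. She should go ahead as proposed.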